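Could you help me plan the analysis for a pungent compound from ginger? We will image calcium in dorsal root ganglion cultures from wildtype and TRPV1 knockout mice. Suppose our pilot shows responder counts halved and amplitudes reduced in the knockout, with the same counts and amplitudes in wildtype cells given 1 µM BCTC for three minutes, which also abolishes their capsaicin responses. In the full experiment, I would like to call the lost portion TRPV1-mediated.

I would hesitate if the knockout lost something that the antagonist spared. That happens to TRPA1-mediated responses to the nitric oxide donor SNAP in unsensitized mouse sensory cultures, and since labs see different outcomes with different agonists, each compound deserves a check.

The pilot you describe supplies it, with complete blockade matching deletion on both measures. Keep the same culture conditions and dose, and use one response threshold throughout. Summarize counts and amplitudes for each mouse, compare the genotypes, and report the lost portion as mediated by TRPV1.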